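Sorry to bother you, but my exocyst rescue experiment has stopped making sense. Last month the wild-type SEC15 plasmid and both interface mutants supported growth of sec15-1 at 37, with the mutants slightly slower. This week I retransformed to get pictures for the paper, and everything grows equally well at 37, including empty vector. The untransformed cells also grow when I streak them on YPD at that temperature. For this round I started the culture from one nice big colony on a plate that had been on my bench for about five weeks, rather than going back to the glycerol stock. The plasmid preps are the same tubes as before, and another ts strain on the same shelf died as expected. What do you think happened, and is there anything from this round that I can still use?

You most likely picked a revertant or suppressor of sec15-1. The untransformed cells grow at 37, which clears the plasmids, and the other ts strain died, which largely clears the incubator. Weeks on a warm bench can favour fitter variants, and choosing one big colony made every transformant its descendant. The other possibility is a stray strain or contaminating yeast, and the fix is the same.

- Streak the glycerol stock on YPD at 25. Test four to six ordinary colonies at 25 and 37 beside this week's host and a wild type. If the stock dies at 37 and this week's host grows, you have your answer in two or three days.
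- Retransform a confirmed ts isolate with the same preps, keeping recovery and growth at 25. Spot tenfold dilutions of three transformants per plasmid, starting at OD600 0.5 to 1, with empty vector on every plate.
- Include 34 or 35 as well as 37, and photograph on days two and three, since your mutants' slight lag may disappear as the spots fill in.
- If the stock also grows at 37, try an older vial or request the strain again. You could also recover it from last month's empty vector transformants by losing the plasmid and retesting.

None of this round's growth data can be used as evidence of rescue, including the pictures, and I'd discard the transformants once the stock checks out. Your plasmid preps are still fine to use, and last month's result stands provided its empty vector control failed at 37. Checking markers and sequencing SEC15 would help distinguish a stray, a revertant and a suppressor, but the paper doesn't need that.

Describe the mutants' lag as slower growth in sec15-1, since leftover ts protein might compete with weak binders for their partner. That doesn't happen with every allele, so if the paper depends on the lag, check it at 37 after shuffling the plasmids into a sec15 deletion.

In future, start from a streak less than two weeks old, and put a patch of each starter culture at 37 on the day you transform. You'll know whether the host is good before the transformants are ready.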